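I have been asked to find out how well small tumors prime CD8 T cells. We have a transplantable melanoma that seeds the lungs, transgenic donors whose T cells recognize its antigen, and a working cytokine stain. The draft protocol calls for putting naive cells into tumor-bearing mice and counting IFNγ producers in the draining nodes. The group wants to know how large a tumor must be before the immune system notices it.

Counting IFNγ producers cannot tell me whether a tumor was noticed. Tiny established nodules can supply ample antigen while the responding cells stop short of becoming effectors. I would mistake that for ignorance.

So I need paired cohorts, one for CD69 a day after transfer and one for IFNγ on day 5, after five hours with peptide. Dye dilution will confirm division, and IL-4, IL-5, IL-9, IL-10 and IL-17 will reveal any switch to another fate.

Timing matters just as much. Transferring right after seeding looks like a way to test the smallest tumors, but it probably tests the dying inoculum. That will be my positive control. My key group comes about a week in, alongside unchallenged mice and a late, invaded group. I will verify node status by PCR at both ends of the assay and include a stable, noninvasive line.

If that line gives normal CD69 and few effectors, the failure needs neither growth nor invasion. Not every lab sees this pattern, so I will treat it as a prediction to test.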